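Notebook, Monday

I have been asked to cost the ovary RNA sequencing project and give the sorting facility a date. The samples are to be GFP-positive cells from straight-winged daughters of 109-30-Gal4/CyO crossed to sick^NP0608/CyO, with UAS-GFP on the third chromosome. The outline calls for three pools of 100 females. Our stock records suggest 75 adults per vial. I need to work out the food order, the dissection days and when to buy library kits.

Ordinarily I would take one third as straight-winged and order 2 × 300/(75 × 1/3) = 24 vials, but that treats the driver chromosome as normal for *sickie*. In fact, 109-30-Gal4 is inserted in *sick* and fails to complement sick^NP0608. I should expect about zero usable females. Doubling the food order would only buy more curly flies, and we would reach the sorter with no samples.

I will hold the booking and the kits. I don't know the lethal stage or whether a few escape, so I can score a small cross while we redesign. No straight wings among n adults would cap their frequency near 3/n with 95% confidence. Stray survivors would hardly fill three pools anyway.

I will propose driving *sick* RNAi with 109-30-Gal4, using temperature-sensitive Gal80 to delay knockdown until adulthood. Control pools need the same driver and temperature shift, since the insertion itself could alter expression.

Once a pilot gives me the usable fraction f for that cross, I can budget 600/(75f) vials and offer the facility a date.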